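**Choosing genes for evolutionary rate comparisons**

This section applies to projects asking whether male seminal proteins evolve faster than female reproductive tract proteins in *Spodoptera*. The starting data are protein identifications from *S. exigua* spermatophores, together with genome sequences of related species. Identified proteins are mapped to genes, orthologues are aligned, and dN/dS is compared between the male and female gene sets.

The customary male set comes from spermatophores dissected out of females, which can put her genes in his category and distort the comparison. Build it as follows.

1. Couple virgin *S. exigua* during darkness and separate them gently after five minutes. This limits female contact, and the male carries on producing the spermatophore.
2. House him in a clean container and collect it when finished, because partial specimens may lack proteins. Learn the timing from pilot pairs, checking shape and filling against natural specimens.
3. Snap-freeze at once, extract with protease inhibitors and allow semi-tryptic matches. Cleavage persists outside the female, pointing to male proteases, and strict searches can miss the resulting peptides.
4. Analyse natural spermatophores and virgin tracts of both sexes alongside. Support for this collection method rests on one protein, and female traces remain possible.
5. Give proteins made by both sexes their own category, since subtracting them discards real male contributions.
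6. Compare dN/dS with and without that category to see whether the conclusion depends on it.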